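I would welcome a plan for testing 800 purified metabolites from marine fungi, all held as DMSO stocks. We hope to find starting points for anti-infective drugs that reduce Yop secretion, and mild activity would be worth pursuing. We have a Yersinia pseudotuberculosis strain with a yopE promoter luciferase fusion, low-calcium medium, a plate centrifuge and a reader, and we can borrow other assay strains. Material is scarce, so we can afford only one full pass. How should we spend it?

Most people would read luciferase across the collection and save secretion assays for the dark wells. That risks spending your one pass on a readout that overlooks mild activity. With a yopH reporter in this species, compound 3 cuts secretion by 30–50% without a detectable change in signal, and experience with the natural product piericidin A1 is similar. Your yopE fusion may share the problem. Such compounds are worth having, because they can still reduce effector delivery into host cells.

The decision that matters most is to measure secretion for all 800 metabolites.

1. Borrow a strain that secretes a YopM–β-lactamase fusion. This readout catches inhibition that the yopH reporter overlooks, for the price of a spin and a transfer.
2. Grow it beforehand in low-calcium medium at 26 °C.
3. Place 25 µl per well in 384-well plates, with metabolite at 50 µM. Give every plate replicate wells of DMSO alone. Compound 3 (CAS 443329-02-0) and compound 4 (CAS 138323-28-1), each at 50 µM, make useful modest and strong controls.
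4. Move the plates to 37 °C for two hours.
5. Spin for five minutes, then lift 10 µl of supernatant into a fresh plate without touching the pellet.
6. Mix with 10 µl of nitrocefin at 500 µg/ml, wait 30 minutes, and read absorbance at 490 nm.
7. Call hits using the scatter among replicates. An arbitrary demand for more than half inhibition would throw out the mild compounds you came for.
8. Test the hits for toxicity. Also add each to untreated supernatant, to expose any that inhibit β-lactamase itself.
9. Run secreted proteins on gels and compare several bands, since the size of the effect varies with the protein and the assay.

Carry forward every metabolite that passes these checks, whether or not it would dim your luciferase strain.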